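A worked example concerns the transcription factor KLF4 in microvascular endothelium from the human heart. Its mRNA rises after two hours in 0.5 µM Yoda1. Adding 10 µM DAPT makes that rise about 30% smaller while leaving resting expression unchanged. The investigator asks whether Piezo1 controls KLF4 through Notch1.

These data cannot decide the matter. DAPT can diminish the triggering calcium signal by a similar amount, which resting expression would not reveal. That effect is only sparsely documented, so measure it using fura-2 under identical dosing. Integrate the control-corrected traces and compute the loss as 1 − (area with drug / area with vehicle). Next, inhibit ADAM10 with 5 µM GI254023X, confirming that Notch1 cleavage stops while calcium entry persists. Reduced KLF4 induction then supports the pathway, and NOTCH1 knockdown tests the receptor itself. Intact induction points towards DAPT's effect on calcium.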